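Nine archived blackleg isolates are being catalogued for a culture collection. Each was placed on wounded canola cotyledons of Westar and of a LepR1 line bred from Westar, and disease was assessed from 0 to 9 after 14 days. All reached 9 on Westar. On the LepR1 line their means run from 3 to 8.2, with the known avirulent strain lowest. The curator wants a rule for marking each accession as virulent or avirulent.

The telling detail is that LepR1 was tested only in a Westar background. Write the score schematically as S = P − R, where P is disease without the gene and R is the restriction it provides.

For a virulent isolate, R is near zero. For an avirulent isolate, R depends jointly on background and isolate, and a weak background can shrink it from around five points to one. Hence S above 6 fits either kind. Because R differs among isolates, one control can neither validate the line nor supply a correction.

Separating the kinds requires making R reliably large. Therefore retest on verified, homozygous Topas-LepR1, setting cutoffs with several avirulent strains (about 2–5) and a virulent one (over 8). These controls also check the ranges, which are thinly supported.

Since low P also lowers S, repeat unless plain Topas exceeds about 8 by day 14. Since means hide unstable restriction, inspect roughly 32 lesions from eight seedlings at days 10 and 14.

Only then does S near P imply virulence, and clear restriction imply avirulence. Meanwhile, catalogue high scorers as undetermined.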